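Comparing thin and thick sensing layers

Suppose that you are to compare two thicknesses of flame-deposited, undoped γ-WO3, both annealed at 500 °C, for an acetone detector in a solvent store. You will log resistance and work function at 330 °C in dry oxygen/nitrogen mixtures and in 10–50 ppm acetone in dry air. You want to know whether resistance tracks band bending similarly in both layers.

1. Cycle each hot layer stepwise from 20% dry oxygen to 0% and back, recording only settled values. Flame-made, undoped γ-WO3 responds with a non-monotonic relation between resistance (R) and work function (φ), so the usual oxygen calibration cannot be presumed.

2. Calibrate only where ln R against φ is straight and repeats on the return. Leave non-monotonic data unfitted, since your choice of points could create a false difference between thicknesses.

3. Measure acetone at unchanging oxygen content, with dry synthetic air as the reference for both signals. This series is log-linear on this material, so it offers a basis for comparison.

4. Verify that linearity on each layer, and require shifts well beyond probe noise so that the slope means something. Then fit ln(R/R_air) = Δφ/(mkT), where kT = 0.052 eV. Values of m modestly above one are normal.

5. Treat each m as apparent, because φ also includes affinity and bulk terms that may scale with band bending. Where oxygen gives no reference, compare the layers by their apparent m.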